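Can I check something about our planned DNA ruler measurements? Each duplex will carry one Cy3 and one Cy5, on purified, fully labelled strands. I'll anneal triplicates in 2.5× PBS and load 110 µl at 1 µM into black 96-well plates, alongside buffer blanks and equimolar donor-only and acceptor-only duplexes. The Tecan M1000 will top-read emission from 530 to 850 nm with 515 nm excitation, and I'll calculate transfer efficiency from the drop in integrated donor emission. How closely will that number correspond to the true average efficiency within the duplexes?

Your calculation is E = 1 − F(DA)/F(D), where F(DA) and F(D) are the blank-corrected donor signals with and without the acceptor. It gives the average efficiency as long as transfer is the only appreciable reason for those signals to differ. Purified, fully labelled strands, annealed in matched amounts, leave few donors without a partner.

The question at 1 µM is whether the dyes absorb enough light to distort that ratio. A 110 µl fill in a standard well is roughly 0.3 cm deep. Taking Cy3's extinction coefficient at 515 nm as roughly 80,000 per molar per centimetre gives an absorbance of about 0.025, which reduces the average excitation by around 3%. The donor-only wells suffer the same loss, so it cancels, as does Cy3's reabsorption of its own emission.

Absorption by Cy5 does not cancel, but it is weak at 515 nm and near the Cy3 emission peak. Across the donor band, I would estimate a loss of roughly 1 to 2%. At a true efficiency of 0.50, that would make you read about 0.505 to 0.51. Transfer between separate duplexes is negligible too, since they are about 100 nm apart and the Förster distance is only 5 to 6 nm. There is no need to dilute the samples.

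When you integrate, isolate the Cy3 contribution by fitting your donor-only and acceptor-only spectra, or use the same window, such as 550 to 600 nm, for every well. This keeps Cy5 emission out of the donor signal. Pipetting and well-to-well variation of a few percent will then be the main source of scatter, which your triplicates will help you estimate.

Your number should closely match the true average efficiency within the duplexes, to within a few hundredths as a rough expectation, with no concentration correction needed.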